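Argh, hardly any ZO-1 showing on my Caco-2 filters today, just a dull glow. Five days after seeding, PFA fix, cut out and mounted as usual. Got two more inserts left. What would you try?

My best bet is a staining problem, since confluent Caco-2 should show ZO-1 outlines by day five, and the glow may just be the filter. Before using another insert, put today's slide back on the microscope. Find the nuclei, check that the cells face the coverslip, and focus up through the apical surface, ideally by confocal. The junctions occupy a thin plane that is easy to miss.

If they're really absent, I'd consider these in order.

1. The antibody isn't reaching its epitope. This fits an intact sheet with no outlines, especially after long fixation or weak permeabilisation. Try methanol at -20 °C for 5 to 10 minutes, or limit 4% PFA to 10 minutes and follow with 0.2 to 0.5% Triton for 10 minutes.
2. An antibody has failed. Use fresh aliquots, check the secondary's species and channel, and stain alongside a coverslip of any epithelial cells that have worked before.
3. The monolayer is immature or damaged. Sparse nuclei, gaps or unusually low TEER point here. Feed the remaining inserts and give them another three to five days, or reseed if they're largely bare. Rinse with warm PBS containing calcium and magnesium, as junctions loosen without calcium.

If the nuclei look good, use just one insert. Rinse it, cut the membrane in half without letting it dry, and fix one half in methanol and the other in PFA with Triton afterwards. Notch each piece so you know the cell side. Block in 3% BSA, incubate with primary overnight at 4 °C, and include occludin or E-cadherin if you have one. If both inserts are already fixed, compare Triton alone with ten minutes of citrate retrieval at 95 °C.

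If only the second marker works, replace the ZO-1 antibody. Keep the last insert until you know which condition wins, and you can also restain today's filter if the coverslip floats off in PBS.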